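Concentrated, desalted medium from a diatom culture can contain a sugary polymer called mannan and still give no signal with the enzymes used to detect it. After further purification, the signal appears. Other polymers, concentrated along with the mannan, possibly block the enzymes.

The difficulty is general. Putting more sample into an enzymatic test also puts in more of everything else, and the gain in target may be outweighed by the loss of activity.

Consider a worked case.

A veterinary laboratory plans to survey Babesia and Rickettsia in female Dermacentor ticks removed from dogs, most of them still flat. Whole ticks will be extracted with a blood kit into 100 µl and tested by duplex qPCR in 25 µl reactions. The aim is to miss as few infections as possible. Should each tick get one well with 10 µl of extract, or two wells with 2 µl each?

The extract corresponds to the concentrated medium, and the polymerase to the detecting enzymes. The first option samples more DNA, but gives each reaction five times as much accompanying material. Any resulting inhibition would make infected ticks look clean.

In Ixodes removed from hosts, flat ones included, blood-kit extracts can abolish amplification of one or both targets, with no warning Cq delay in the others. Not every laboratory finds this, and for Dermacentor it is a suspicion to be tested.

The second option is the better start. Unlike the mannan test, it may need no further purification, and it costs little: at 100 copies per eluate, duplicates detect up to 98% of infections. Validate it on 40–50 negative extracts spanning the feeding stages, spiked with both targets and run at 2, 5 and 10 µl beside a spike-only control. Adopt a volume only if neither target ever fails.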